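Dear colleague,

Any method that copies or captures many sequences at once serves some worse than others, and those can seem barely to exist.

When plant transcripts are amplified and cloned, the commoner of two forms can yield a minority of clones, probably because its untranslated leader amplifies less readily. Repeating the reaction repeats the distortion, whereas another primer can reverse it.

Likewise, some single-cell assays aim several probes at each gene, and one probe can supply nearly all the counts. The others may bind or join poorly, though that is untested. Looking only at them, you would think an active gene was almost silent.

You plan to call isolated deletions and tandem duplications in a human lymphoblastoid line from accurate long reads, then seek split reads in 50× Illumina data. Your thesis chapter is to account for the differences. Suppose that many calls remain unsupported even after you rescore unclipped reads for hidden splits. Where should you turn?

Think of each junction as that disfavoured transcript or feeble probe. If you take its silence to mean that it matches the reference, your chapter will blame repeat identity far too often. About three quarters of unsupported duplications, and some two fifths of unsupported deletions, have distinguishable junctions. Those duplications receive very few correct junction reads, probably from poor sequencing, whose mechanism is unsettled.

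Begin by assembling each allele with 2 kb flanks, requiring three closely matching spanning reads and no residual variants, because consensus errors would mimic both novelty and bad sequencing. Find the proportion of read-length breakpoint windows that prefer the reference with only that variant introduced. Next, count real reads crossing the allele's breakpoint perfectly. Cross-tabulate these, separately for deletions and duplications, treating proportions below 0.3 as uninformative, and those of at least 0.5 with under five perfect reads as probably poorly sequenced.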